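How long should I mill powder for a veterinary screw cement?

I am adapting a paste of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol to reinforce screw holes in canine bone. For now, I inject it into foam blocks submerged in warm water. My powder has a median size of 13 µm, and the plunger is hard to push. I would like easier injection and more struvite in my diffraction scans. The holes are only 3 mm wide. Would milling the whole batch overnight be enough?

Mill only about a quarter of it, or you may make both things worse. Take that portion to 3–4 µm in ethanol, dry it and blend it back. Small grains probably fill gaps between large ones, releasing glycerol for flow, whereas uniformly fine powder can need considerably more force.

Your paste gets its water from the bath, and fines seem to choke that supply. With all-fine powder, expect about the same amount of reaction, but mostly dittmarite, a monohydrate, in place of struvite, a hexahydrate. Do not count on narrow holes to prevent this.

Keep salt content and powder loading fixed, and compare the plateau force of the blend with that of your present paste. Even the blend sacrifices some struvite, so cut the fines back as far as handling allows.

The mechanism is unproven and your geometry may matter. Recover cement from the holes on days three and seven, then run Rietveld refinement including both hydrates, newberyite and unreacted powder. Test screw holding separately.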